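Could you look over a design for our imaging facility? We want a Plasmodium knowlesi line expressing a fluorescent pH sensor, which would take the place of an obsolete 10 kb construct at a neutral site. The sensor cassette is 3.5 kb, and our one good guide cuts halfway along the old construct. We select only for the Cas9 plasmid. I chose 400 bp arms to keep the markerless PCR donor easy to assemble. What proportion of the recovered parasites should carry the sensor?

The parasites you recover will mostly be those that repaired from the donor and those that escaped cutting. Plasmodium has no canonical end joining, so the rest generally die. That is probably why edited parasites stay fairly common even with arms 5 kb from the break, as yours are.

Your short arms are a costly saving, however. Expect something like 15% sensor-positive parasites as designed, against about half with 800 bp arms.

Redesign with 800 bp on each side and keep your guide. The donor becomes 5.1 kb, within the practical PCR limit of about 6 kb. Attach one arm at a time using nested primers.

Give the culture two to three weeks, and only then count the fluorescent fraction, p, since unintegrated donor contributes early signal. That count also checks my forecast, which has not been established across loci. For a 95% chance of success, examine at least ln(0.05)/ln(1 − p) clones. Ten should be comfortable. Keep those with both junctions and no remaining old construct.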